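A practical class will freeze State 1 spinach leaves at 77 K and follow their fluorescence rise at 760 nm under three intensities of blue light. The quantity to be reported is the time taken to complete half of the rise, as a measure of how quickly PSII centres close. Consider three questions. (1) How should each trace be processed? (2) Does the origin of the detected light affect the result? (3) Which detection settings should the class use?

Answer 1. Normalise each trace to its own variable fluorescence, using V(t) = [F(t) − F0]/(Fm − F0). Then read off the time at which V reaches 0.5. This removes both the constant background, including intrinsic PSI fluorescence, and the size of the rise, leaving only its timing.

Answer 2. It has no effect on this result. Origin matters when the size of far-red Fv/Fm is turned into a spillover estimate, because light emitted directly by PSII is then counted as transfer to PSI. In State 1 spinach, that estimate grows as detection moves past roughly 750 nm. The class, however, wants only a half-time. Direct PSII emission and spillover both follow the time course seen at 690 nm, so any mixture of them gives the same normalised curve.

Answer 3. A single fixed channel is enough, provided that sampling is fast enough to catch the start of the rise at the highest intensity. The class should stay at 760 nm and compare half-times directly, without scanning wavelengths or subtracting a PSII contribution.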